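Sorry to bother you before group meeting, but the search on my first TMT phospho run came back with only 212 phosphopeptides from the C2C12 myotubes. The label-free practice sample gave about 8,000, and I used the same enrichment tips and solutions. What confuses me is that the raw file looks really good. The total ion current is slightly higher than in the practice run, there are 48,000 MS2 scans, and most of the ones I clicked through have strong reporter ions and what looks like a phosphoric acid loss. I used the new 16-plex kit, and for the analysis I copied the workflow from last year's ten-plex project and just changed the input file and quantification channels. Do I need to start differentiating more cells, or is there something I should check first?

Don't start more cells yet, because this is very likely a search setting. The 16-plex kit is TMTpro, which adds 304.207 Da, while your ten-plex workflow will be looking for 229.163 Da. Changing the quantification channels usually doesn't change the modification, so nearly every peptide would be off by about 75 Da per tag. Strong reporters and phosphoric acid losses suggest that both labeling and enrichment worked.

Replace the old tag with TMTpro as a fixed modification on lysine and peptide N-termini. Check that phosphorylation on S, T and Y is variable, since last year's project may not have included it, and that the database is mouse. Then search the same raw file again. If I'm right, you'll get thousands of phosphopeptides, though perhaps fewer than 8,000, as labeled phosphopeptides often identify a little less readily. Discard the current 212, which are probably mostly wrong matches.

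If the count stays low, check that the fragment tolerance matches the acquisition, about 0.02 Da for Orbitrap MS2 or 0.6 Da for ion trap. Next, search with TMTpro as a variable modification. If well under 95% of peptides are fully labeled, suspect acidic pH, an amine buffer such as Tris, or damp reagent, and relabel any unpooled digest you kept. Should neither explain it, an open search in FragPipe will reveal unexpected mass shifts. If the spectra show big reporters but few sequence ions, check the collision energy, since TMTpro usually wants an HCD setting of about 32 to 35 for MS2 quantification.

Once it works, enter your kit lot's isotope correction factors and save the workflow as a separate TMTpro template. For group meeting, you can fairly say that the raw data look good and you're rerunning the search to fix a probable tag mass mismatch.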